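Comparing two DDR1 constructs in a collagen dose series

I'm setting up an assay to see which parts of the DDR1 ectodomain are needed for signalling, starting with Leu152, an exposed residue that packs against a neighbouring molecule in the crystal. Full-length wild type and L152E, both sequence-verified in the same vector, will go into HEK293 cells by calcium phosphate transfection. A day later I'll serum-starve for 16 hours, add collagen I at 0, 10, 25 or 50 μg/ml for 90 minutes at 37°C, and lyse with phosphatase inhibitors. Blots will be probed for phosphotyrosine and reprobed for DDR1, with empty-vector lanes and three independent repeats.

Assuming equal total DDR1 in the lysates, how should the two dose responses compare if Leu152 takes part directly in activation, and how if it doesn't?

Collagen binds the DDR1 discoidin domain and promotes receptor clustering and slow autophosphorylation, which your 90-minute incubation should capture. Replacing leucine with glutamate puts a charge into any hydrophobic contact that this residue makes.

Could the mutant simply misfold and never reach the surface? That is mainly a risk with buried residues, whereas an exposed position usually tolerates glutamate well. Your reprobe also gives a useful indication, since DDR1 normally runs as a doublet near 125 kDa, and substantial retention in the endoplasmic reticulum would deplete the upper, mature form.

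If Leu152 takes part directly in activation, wild-type phosphorylation should rise with collagen, perhaps levelling off by 25 to 50 μg/ml, while L152E stays near its unstimulated level. A partial contribution would give a weaker response or one needing more collagen. If Leu152 is not involved, the two curves should overlap within the scatter of your repeats, suggesting that the crystal contact is dispensable for signalling. Empty-vector lanes should show little signal at that position in either case.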